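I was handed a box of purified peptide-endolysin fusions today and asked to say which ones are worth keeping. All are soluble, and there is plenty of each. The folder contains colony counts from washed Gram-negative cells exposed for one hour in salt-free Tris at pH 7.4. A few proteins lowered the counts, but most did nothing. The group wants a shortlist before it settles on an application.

A shortlist copied from these counts could throw out proteins capable of several logs of killing. Some fusions do nothing in Tris at pH 7.4, even without salt, but work in HEPES at the same pH or in Tris at 8.0. Replating from the original buffer would only reproduce the miss.

I therefore need every candidate in both buffers, at 20 mM and at both pH values, adjusted at 37°C. I will start with about a million washed CFU/mL, then neutralize and plate at 0, 1, 3, 6 and 12 hours. Each condition gets its own storage-buffer control, which must stay viable. My score is log10(control CFU/treated CFU) at the same time point, using the detection limit for blank plates.

Too little is known to predict which buffer each construct will favor. I will keep those reaching one log in three independent cultures, label them conditionally active and titrate them. They will still need testing under real conditions of use. Those that fail everywhere can go, with the tested conditions recorded.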